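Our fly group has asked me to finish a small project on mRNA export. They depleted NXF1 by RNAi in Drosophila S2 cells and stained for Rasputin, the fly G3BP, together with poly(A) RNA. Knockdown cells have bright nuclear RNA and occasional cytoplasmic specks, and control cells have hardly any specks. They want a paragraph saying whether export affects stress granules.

Granules are built on cytoplasmic mRNA, so trapping it in the nucleus could impair assembly. I cannot see impairment against controls that have nothing assembled. I need both RNAi groups with and without arsenite, at several depletion times, scored for positive cells and for area nested by experiment.

The usual 0.25 mM for 30 minutes comes from human cancer cells, like most of the evidence, so I will first find conditions that reliably work in S2 cells.

The specks are a separate question, since G3BP and poly(A) also collect in other structures. I will compare them with arsenite granules for eIF3b, eIF4B and RPS6, responses to cycloheximide and ISRIB, and eIF2α phosphorylation, validating each reagent in fly cells. Until the combined results say otherwise, they are "stress-like granules".

If knockdown reduces assembly, I will confirm with another export perturbation and another stressor. Then I will check that cytoplasmic mRNA fell while transcription and arsenite signaling held up. Their paragraph can currently describe only Rasputin- and poly(A)-positive puncta.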